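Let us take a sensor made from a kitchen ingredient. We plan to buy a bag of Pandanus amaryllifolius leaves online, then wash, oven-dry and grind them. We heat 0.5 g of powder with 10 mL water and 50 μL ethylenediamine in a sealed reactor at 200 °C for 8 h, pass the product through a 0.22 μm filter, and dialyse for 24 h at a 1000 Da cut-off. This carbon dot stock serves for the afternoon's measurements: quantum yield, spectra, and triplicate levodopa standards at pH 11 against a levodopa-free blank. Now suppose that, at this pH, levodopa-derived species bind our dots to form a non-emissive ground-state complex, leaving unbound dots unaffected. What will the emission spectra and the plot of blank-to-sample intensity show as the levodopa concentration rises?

If bound dots are dark and unbound dots are unchanged, all the emission I see comes from the unbound fraction. For simple binding with quencher in excess, that fraction is 1/(1 + Kc), where c is the levodopa concentration and K is an apparent constant that includes its conversion to the binding species.

Could variable leaves upset this? Another bag might change the brightness, peak position or K, but every measurement this afternoon uses one stock. That variation contributes nothing to this comparison and would matter only when transferring the calibration to another batch.

I also consider that levodopa browns at pH 11, and its products could absorb excitation or emission light. An absorbance of about 0.05 at each wavelength would add roughly 12% to the ratio. That could bend the top of a concentrated series upwards, but should be minor for dilute standards.

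I therefore expect the emission band to fall progressively, with essentially the same shape and peak position and no new band. The blank-to-sample ratio should rise linearly over the working range as F₀/F = 1 + Kc, with an intercept of one and slope K. This is static quenching, so the remaining emission should also keep its original lifetime.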